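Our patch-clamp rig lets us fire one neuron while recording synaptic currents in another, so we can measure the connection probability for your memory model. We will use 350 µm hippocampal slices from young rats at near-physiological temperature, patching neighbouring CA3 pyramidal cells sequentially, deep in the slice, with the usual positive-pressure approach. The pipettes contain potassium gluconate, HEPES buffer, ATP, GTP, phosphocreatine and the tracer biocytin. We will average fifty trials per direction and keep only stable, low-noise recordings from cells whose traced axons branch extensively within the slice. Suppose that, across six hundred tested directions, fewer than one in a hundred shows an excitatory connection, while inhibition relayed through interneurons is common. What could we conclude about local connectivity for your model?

Fewer than six connections in six hundred tests is a low rate, but could it be bad luck? A true rate of five percent would give about thirty, so sampling cannot explain it. Could noise hide them? Averaging fifty trials reduces noise about sevenfold, which should expose ordinary synapses, though not those that hardly ever release. Slicing must remove some contacts, but deep cells with extensively branching axons make wholesale loss unlikely.

Are the synapses in their normal state when tested, though? The pipette solution is meant for the cell interior, yet positive pressure expels some throughout each approach. Its potassium depolarizes nearby cells briefly and then disperses. ATP worries me more, because extracellular enzymes rapidly convert it to adenosine, which strongly suppresses glutamate release at CA3 recurrent synapses through presynaptic A1 receptors. Would so little matter? Pipette ATP is usually millimolar, so even a thousandfold dilution leaves micromolar material, enough to engage those receptors. Sequential patching repeats the dose just where the neighbours' contacts may lie, and depth slows washout. Uptake does clear adenosine, so I cannot tell how much suppression would persist into the recording. An affected pair would still look stable and quiet, with beautiful axons.

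Doesn't the common inhibition prove that release is intact? It proves that some terminals work. However, a pyramidal cell contacts many interneurons, possibly beyond the exposed region, and only one relay needs to succeed. Those terminals also need not share the same adenosine sensitivity. Direct excitation depends on a few contacts onto one particular cell, so it could disappear while inhibition survives.

I would conclude only that detectable excitation is rare under these recording conditions, and would treat the figure as a lower bound for the model. Suppression by leaked ATP is plausible, though far from certain. Before adopting sparse wiring, I would interleave recordings made with ATP-free solution in the pipette tips and see whether the connection rate rises.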